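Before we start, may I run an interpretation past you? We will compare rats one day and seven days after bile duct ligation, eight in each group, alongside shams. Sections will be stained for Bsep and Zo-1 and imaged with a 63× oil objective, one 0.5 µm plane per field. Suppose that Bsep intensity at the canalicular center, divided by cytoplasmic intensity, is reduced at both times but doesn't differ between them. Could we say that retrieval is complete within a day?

Your claim would rest on two readings being equal, and both come from a spot that can be dark for more than one reason. Where a thin plane crosses an open structure, missing signal can mean that the label has gone or that there was no surface there to carry it. A measure that confuses these makes different states look alike.

For you, the surface is the microvillar membrane, and the alternative is empty lumen. This is the likely, though untested, reason that center ratios lose discriminating power. Yours might pick up the large step from sham to ligated and still miss further retrieval over the week. You would then describe a plateau that isn't there.

Before making that claim, measure Bsep over the junction peaks and drop the center from the calculation. Select perpendicular profiles on Zo-1 only, requiring two resolved peaks with heights within 15%. A spacing of 0.8–2.5 µm is a starting point, but adapt it to your canalicular widths, since ligation can dilate them.

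Total the Bsep in 0.5 µm windows centered on the two peaks. Divide by the total in the neighboring 0.5 µm outward plus a 1 µm window deeper in each cell. Then estimate the difference between days one and seven from per-animal values, and speak of a plateau only if its confidence interval excludes a meaningful further fall.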